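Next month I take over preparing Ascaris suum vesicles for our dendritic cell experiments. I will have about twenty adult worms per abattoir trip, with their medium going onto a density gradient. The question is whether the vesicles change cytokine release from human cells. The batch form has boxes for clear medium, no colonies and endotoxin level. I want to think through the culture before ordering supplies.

I could fill in every box and still have mycoplasma in the vesicle band. None of those checks reliably reveals them, and I can't count on the gradient to remove them. I'm adding a box for a dedicated mycoplasma assay on each day's medium.

I also need ciprofloxacin to keep them out, a requirement reported only in passing. Per mL of 0.9% saline, I'll use 10 µg of it with 200 U penicillin, 200 µg streptomycin and 1.25 µg amphotericin B. That makes seven fresh baths at 37 °C, four lasting 15 minutes and then three lasting an hour. Culture follows for just three days in RPMI-1640, replaced daily, with half as much of each drug, at 37 °C and 5% CO2.

I'll still measure endotoxin in the final material and include vesicle-only, vesicle-depleted and processed worm-free controls.

Harvests negative by both assay and plating get pooled. Any mycoplasma positive stays out and goes for PCR confirmation, and I'll try the entire regimen on another batch of worms and test again.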